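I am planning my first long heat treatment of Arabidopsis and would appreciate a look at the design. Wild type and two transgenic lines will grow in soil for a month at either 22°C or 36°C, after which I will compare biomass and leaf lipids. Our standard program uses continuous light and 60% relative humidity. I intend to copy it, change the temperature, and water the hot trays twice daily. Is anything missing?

Turning up the temperature and watering more is the usual plan, but it leaves the air about twice as drying. Your vapor pressure deficit would rise from 1.1 to 2.4 kPa. Seedlings may then stall or die in wet soil, probably because uptake cannot match water loss, and you could underestimate their heat tolerance by several degrees.

Run the hot chamber at 80% relative humidity or more for the entire month. Verify this among the pots once the chamber is at 36°C. If it falls short, install a humidifier and check the temperature again. Your controls can stay at 60%, since their deficit will be close to the hot chamber's 1.2 kPa.

Start the seedlings with seven days at 17°C, then transfer them and collect expanded leaves 25–30 days later. Expect continued leaf production at 36°C, but no seed.

The exact humidity requirement has not been well mapped, so try a tray of wild type first. If a line fails, compare humidities at 36°C before declaring that its limit.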